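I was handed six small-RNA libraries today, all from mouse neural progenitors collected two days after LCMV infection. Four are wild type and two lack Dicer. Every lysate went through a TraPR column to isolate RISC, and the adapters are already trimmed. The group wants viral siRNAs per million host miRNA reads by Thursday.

My worry is the viral 5′ ends. They yield abundant, largely Dicer-independent fragments with a non-templated G, and TraPR retains them. Most are 20 nt long, but their 21-nt relatives would inflate a simple size count.

End-to-end alignment could lose those reads or disguise the G as a mismatch. I'll therefore map 18–32-nt reads locally to mouse plus complete viral segments, counting multimappers once. I'll allow three soft-clipped bases and include them in the length.

Next I'll flag reads starting at any of the four termini with the extra G, which is a trailing C in reverse-strand records. I must check whether our reference already includes it. Masking the ends would be easier, but likely siRNAs concentrate there too.

My figure will be 1,000,000 × unflagged 21–23-nt viral reads from both strands ÷ host miRNA reads. The filter is an inferred precaution that could remove real siRNAs, so I'll also show it with flagged reads restored. Then I'll compare genotypes. Without a peak near 22 nt on both strands, I'll write only "candidate siRNA-sized reads."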